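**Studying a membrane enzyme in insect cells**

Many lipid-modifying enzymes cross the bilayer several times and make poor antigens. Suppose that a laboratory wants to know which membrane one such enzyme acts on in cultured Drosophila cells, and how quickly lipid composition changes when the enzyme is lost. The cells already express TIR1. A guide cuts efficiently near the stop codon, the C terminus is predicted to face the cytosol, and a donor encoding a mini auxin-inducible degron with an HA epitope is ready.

The two questions call for two cell lines. A knock-in with only the epitope reports location, and the degron knock-in provides depletion after the two have been compared.

Relying on the degron line alone is risky because the added domain may hinder trafficking at a terminus where an epitope does no harm. The brightest compartment is then a stop along the route. Growth can remain normal, presumably because little enzyme is needed at the final site, and neither detergent solubility nor auxin sensitivity exposes the error.

1. **Construct the pair.** Prepare a second donor with an epitope of about 1–4 kDa and no degron. Hold the guide, arms, linker, untranslated region and parental culture constant.
2. **Assign the compartment.** Co-stain the epitope-only cells with organelle markers in both interphase and division, as residence may be temporary.
3. **Measure any displacement.** Image untreated degron cells in parallel, with endoplasmic reticulum and Golgi markers in the panel. For every cell, compute compartment fraction = signal inside the marker mask / whole-cell signal, subtracting background from both. Judge differences against the spread among clones, and expose longer to detect traces at the destination.
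4. **Examine maturation.** Blot the lines in adjacent lanes. Beyond the expected size shift, different ratios of long and short forms point to changed processing.
5. **Resolve disagreement.** Give provisional preference to the smaller tag. Check it by tagging elsewhere or by mass spectrometry of fractions from unedited cells, above all when it also marks early secretory membranes.
6. **Qualify the depletion line.** Misplacement is acceptable if untreated cells behave normally, degradation is efficient and a degron-free copy rescues. Reproduce the phenotype by RNA interference. Failing that, reposition the degron or choose another system.
7. **Control the lipid analysis.** Analyze untreated degron cells and auxin-treated parental cells too, since a vigorous tagged culture can already have abnormal lipids.

This precaution rests on sparse evidence from outside insects, and degron size has not been proved responsible. The paired images test whether it matters for a given enzyme. A single line is sufficient when its pattern agrees with a location established independently.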